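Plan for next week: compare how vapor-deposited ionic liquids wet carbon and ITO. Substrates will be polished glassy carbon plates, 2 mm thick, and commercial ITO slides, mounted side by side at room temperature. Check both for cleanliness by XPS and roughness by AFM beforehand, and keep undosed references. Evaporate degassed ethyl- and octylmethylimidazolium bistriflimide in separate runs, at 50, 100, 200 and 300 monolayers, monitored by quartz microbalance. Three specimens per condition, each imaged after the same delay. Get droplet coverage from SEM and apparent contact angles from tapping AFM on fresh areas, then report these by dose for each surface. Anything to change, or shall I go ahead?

Fifty monolayers of these liquids amounts to a few tens of nanometers, and 300 to roughly two hundred, so there is ample material to form droplets that SEM and AFM can resolve. Polished glassy carbon and commercial ITO are normally smooth on the scale of such droplets, and the preliminary AFM will show how far roughness might contribute to any difference.

SEM of ionic liquid droplets works because the liquid barely evaporates and the support drains charge. Both conditions hold here, since these bistriflimides have negligible vapor pressure at room temperature and both surfaces conduct. The beam can still alter droplets, but taking contact angles from fresh areas keeps that out of the AFM measurements.

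The microbalance reports the dose on the specimens only if they see a comparable flux and retain what arrives. Re-evaporation is negligible at this temperature, and side-by-side mounting gives both materials essentially the same exposure. The carbon plates may stand about a millimeter proud of the slides, which matters little at ordinary source distances. Nor does their thickness suggest a temperature problem, because the condensation heat is tiny and a solid plate spreads it readily.

Glassy carbon lacks the extended basal planes of graphite, so the results will describe that particular carbon. This limits generalization without harming the comparison. Surface contamination could change wetting substantially, but XPS and the undosed references already address the starting condition. Droplets can also ripen after deposition, which the fixed imaging delay handles.

A tapping tip can deform a liquid, and small droplets may be pinned or rest on a thin wetting layer. Those effects would matter if the aim were equilibrium angles or surface energies. Apparent angles and droplet coverage, reported by dose, make no such claim. If the octyl liquid merges into a continuous film at high dose, that is itself a wetting result, and three specimens per condition will indicate how reproducible it is.

I see nothing that needs changing, so go ahead next week as planned.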